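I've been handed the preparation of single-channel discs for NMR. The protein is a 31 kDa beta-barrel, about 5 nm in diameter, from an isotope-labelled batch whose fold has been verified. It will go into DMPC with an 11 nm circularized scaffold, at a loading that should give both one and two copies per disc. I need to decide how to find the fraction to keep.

Misfolded starting material is the usual fear, but this batch has already passed that test.

Any sizing method would leave me judging contents from a single position, and particles built quite differently can end up in the same place. Dense synuclein oligomers, for instance, settle with fibrils in a sucrose gradient and are tallied as fibrils. My version of that bottom layer would be the late size-exclusion peak. I'd expect singles there, keep it, and record spectra of pairs after discarding the labelled material I wanted.

The order for this channel is known to run backwards. Two-copy discs elute later, about where one-copy discs with a 9 nm scaffold do. Probably the belt fixes the perimeter, so a second barrel pushes out some 65 lipids and leaves a more compact particle.

I'll separate by size exclusion, keep both peaks, and treat the earlier as my provisional singles. Before filling an NMR tube, I'll count barrels in cryo-EM class averages from each and run a calibrated gel. Singles should show one channel per two scaffold chains, and pairs one per chain.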